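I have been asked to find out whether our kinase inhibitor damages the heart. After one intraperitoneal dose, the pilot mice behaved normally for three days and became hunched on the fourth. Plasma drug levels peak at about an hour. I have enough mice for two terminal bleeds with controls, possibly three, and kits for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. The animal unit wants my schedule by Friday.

My first thought is to bleed at one hour and on day four, but both could miss real injury. Damage may take hours to begin, and leakage may have ended by the time the mice look ill, even though the heart is still damaged. The markers could be highest while the animals look fine, so I need to search those three quiet days.

I will book bleeds at 24 and 48 hours, with a third at 6–8 hours if numbers allow. I want both main times because troponin falls after about 36 hours in some labs and is still clearly raised at 48 in others. Fast clearance does not make these times too late, since continuing leakage can hold levels up. If signs began near 24 hours I would move that bleed earlier, and anything suggesting rapid injury would justify one at 1–3 hours.

The evidence for these times is mixed and comes from a single protein agent, so I must check them for our compound. If more mice become available, I will try 2, 6, 12, 24, 36, 48 and 72 hours, within humane endpoints, and keep the earliest clear rise and a later time that is still elevated. A day-four bleed comes last in priority, because a normal value then cannot exclude injury.

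Each time needs its own vehicle controls, bled identically. I will avoid cardiac puncture, which can itself release markers. I will look for agreement among all three assays but trust troponin most, since the other two markers also come from skeletal muscle.

Could histology rescue a badly timed bleed? I cannot count on it. Routine sections and a day-one echocardiogram can look normal, and neither should overrule raised troponin. I will fix heart tissue in glutaraldehyde for electron microscopy, including tissue from mice later euthanized for illness. If everything is negative, my report will apply only to the hours sampled.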